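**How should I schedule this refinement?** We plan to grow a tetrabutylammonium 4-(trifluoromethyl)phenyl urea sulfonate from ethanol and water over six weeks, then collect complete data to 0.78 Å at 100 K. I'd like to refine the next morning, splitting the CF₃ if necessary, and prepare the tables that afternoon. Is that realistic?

**Best answer:** Having too few reflections for a split model is the common fear, but complete data at that resolution should be ample.

Six weeks in solution raises another question, because waiting samples can keep reacting. The protein partners SpyCatcher and SpyTag apparently go on bonding in storage even after boiling in detergent. Likewise, the carboxylate relative of your salt can have its CF₃ converted to COOH in aqueous ethanol, so it needs a mass spectrum of the liquor and a test for a planar carboxyl before disorder modelling.

That takes a susceptible compound as well as time. Yours is the sulfonate, and these keep their CF₃ when crystallised from the same solvents, sometimes with ordinary rotational disorder.

Keep your schedule. If the fluorines look smeared, refine two restrained orientations with occupancies summing to one, inspect the difference map and displacement parameters as usual, and make your tables.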